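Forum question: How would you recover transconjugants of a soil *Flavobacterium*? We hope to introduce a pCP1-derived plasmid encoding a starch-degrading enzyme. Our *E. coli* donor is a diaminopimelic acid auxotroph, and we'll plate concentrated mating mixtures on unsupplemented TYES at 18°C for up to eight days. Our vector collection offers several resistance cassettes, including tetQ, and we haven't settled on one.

Best answer: Most people would worry about *E. coli* taking over, but your donor can't grow on those plates.

Think instead about the huge number of recipients sitting under selection for over a week. Whenever successes are scarce, it takes very little breakthrough by everything else to outnumber them. You could then assay plasmid-free colonies and wrongly blame the enzyme for doing nothing.

There is a precedent in *F. psychrophilum*, where tetracycline-TYES can grow hundreds of recipient colonies by days 6–7 regardless of whether the donor has a plasmid. Gentamicin selection avoids this and delivers transconjugants in 3–4 days. The mechanism is unknown, and tetracycline works in other *Flavobacterium* experiments, so your isolate could go either way.

Let a mock mating choose the marker. Using the donor without plasmid, plate your real cell density on a range of tetracycline and gentamicin concentrations, including 10 µg/mL gentamicin, and watch for all eight days. Choose a condition that stays empty, repeat that control beside the real mating, and extract plasmid from restreaked candidates before any enzyme assay.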